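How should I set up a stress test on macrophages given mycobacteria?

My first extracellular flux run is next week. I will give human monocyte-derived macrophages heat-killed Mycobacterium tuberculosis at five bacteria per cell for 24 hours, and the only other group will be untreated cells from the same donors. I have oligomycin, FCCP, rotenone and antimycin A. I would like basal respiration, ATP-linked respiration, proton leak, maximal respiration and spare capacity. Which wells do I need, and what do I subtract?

Run the standard three-injection test in all your sample wells, and subtract each well's own final reading as its background.

That subtraction goes wrong when human macrophages are heavily infected with live M. tuberculosis. There, FCCP inflates the oxygen consumption rate (OCR) measured after rotenone/antimycin A, enough to make basal respiration and proton leak negative, and the background has to come from matched wells that never get FCCP. Your bacteria are heat-killed. At five per cell, they leave these macrophages' respiratory parameters, background included, like those of uninfected cells.

1. Seed replicate wells of treated and untreated cells from each donor at the same density. Leave cell-free wells for the instrument's blank correction, and hydrate the sensor cartridge overnight.
2. After the 24-hour exposure, change to warm assay medium at pH 7.4. Hold the plate at 37 °C without added CO2 for 45 to 60 minutes while you load and calibrate the cartridge.
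3. Record three baseline measurements.
4. Inject oligomycin to a final 1.5 µM and take three more.
5. Inject FCCP and take another three. A final 1 µM is a workable starting concentration.
6. Inject rotenone and antimycin A to 2.5 µM each and take the last three. This is your non-mitochondrial OCR.
7. Normalise the rates to cell number or protein.

Then do the following calculations for each well.

- Basal respiration is the last baseline OCR minus non-mitochondrial OCR.
- ATP-linked respiration is the last baseline OCR minus OCR after oligomycin.
- Proton leak is OCR after oligomycin minus non-mitochondrial OCR.
- Maximal respiration is peak OCR after FCCP minus non-mitochondrial OCR.
- Spare capacity is maximal minus basal respiration.

Average the replicate wells and compare treated with untreated cells as pairs within donors. Keep the ordinary protocol, and spend any free wells on replicates.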